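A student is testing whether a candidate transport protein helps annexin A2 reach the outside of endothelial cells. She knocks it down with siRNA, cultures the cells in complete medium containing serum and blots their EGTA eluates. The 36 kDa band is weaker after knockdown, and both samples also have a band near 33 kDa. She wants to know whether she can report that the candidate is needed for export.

Question 1. Does the weaker upper band establish reduced export?

It does not, because that band counts only protein that escaped clipping at the surface. Less export and more cleavage can both weaken it. Adding a plasmin inhibitor would not settle the matter. A chymotrypsin-like activity, probably from serum, can produce most of the 33 kDa form, and plasmin appears to cut just five residues away. The products overlap on a gel, and inhibiting either enzyme leaves the other working.

Question 2. How should she repeat the experiment?

The essential change is to supply 30 µM chymostatin and 0.66 µM α2-antiplasmin together. She first strips control and knockdown cells for 20 minutes at 4°C with 10 mM EGTA in calcium- and magnesium-free Hank's solution. She then restores their normal medium, containing both inhibitors, for up to 24 hours. The chymostatin must be fresh because it is unstable in water. Parallel wells receive no inhibitor or just one, and she runs a separate unstripped series, as stripping makes plasmin's role easier to see. Finally, she elutes with EGTA, resolves 30–36 kDa well and probes with a C-terminal antibody, using stripped-cell lysate as the intact standard.

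Question 3. What must she check before drawing a conclusion?

With both inhibitors, signal beneath 36 kDa should be barely visible. A narrower or displaced fragment suggests that cutting continues. She should assay her serum and supplement with a chromogenic chymotrypsin substrate, remembering that a little activity may be enough. She must also blot released membranes, since plasmin inhibition can send more annexin A2 into the medium. She collects them by clearing at 2,000×g for 5 minutes and pelleting at 17,000×g for 30 minutes. A surface deficit that survives protection and is not explained by release supports an export defect. Her own controls matter, because this protection is supported only by qualitative blots from a single endothelial line.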